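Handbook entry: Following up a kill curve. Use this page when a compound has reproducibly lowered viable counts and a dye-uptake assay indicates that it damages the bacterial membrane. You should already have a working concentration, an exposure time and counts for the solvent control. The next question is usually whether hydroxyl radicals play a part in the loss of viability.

Most people first add dipyridyl and look for rescue. However, this chelator, even when harmless alone, can raise a membrane-active compound's radical signal, DNA damage and lethality.

1. Pair solvent and compound with 0, 250 and 500 µM dipyridyl, because effects vary between compounds and yours needs checking.
2. Measure survival and hydroxyphenyl fluorescein fluorescence throughout, because absent rescue is interpretable only if this radical signal drops in co-treated cells.
3. Repeat anaerobically without chelator, even after rescue, because undiminished killing shows that reactive oxygen is unnecessary.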